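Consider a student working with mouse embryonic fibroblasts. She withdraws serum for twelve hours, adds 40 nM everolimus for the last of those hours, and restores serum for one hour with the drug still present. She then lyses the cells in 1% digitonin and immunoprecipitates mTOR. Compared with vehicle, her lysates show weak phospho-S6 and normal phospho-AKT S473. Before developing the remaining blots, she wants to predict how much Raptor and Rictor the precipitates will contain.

Predict less of both Raptor and Rictor than in the vehicle sample. Normal phospho-AKT makes it tempting to exempt Rictor, but phosphorylation integrates kinase activity, phosphatases and feedback. A precipitate reveals only the associations that withstand extraction.

How an inhibitor binds appears to be the better guide. Everolimus and RapaLink-1 recruit FKBP12 and can strongly reduce partner recovery while sparing phospho-AKT. ATP-competitive inhibitors can suppress phospho-AKT while changing recovery little or not at all.

To test the prediction, calculate for each partner:

Relative recovery = (partner/mTOR in the drug precipitate) ÷ (partner/mTOR in the vehicle precipitate).

Estimate the size of the drop from four or more matched biological replicates, and confirm it with a reciprocal precipitation. Include starved cells, because refeeding raises Rictor recovery and the drug could simply prevent that rise.

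A low value establishes reduced recoverable association, leaving open whether the complex separated in the cell or in the tube. These details rest on one fibroblast line and one detergent, so repeat the comparison before extending them to other systems.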